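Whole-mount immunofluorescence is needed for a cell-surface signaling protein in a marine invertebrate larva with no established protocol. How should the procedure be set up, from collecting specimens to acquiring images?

I would start with formaldehyde fixation and a small detergent comparison, because the main challenge is getting antibody in without stripping the surface protein. First check that the immunogen is conserved in your species and whether the epitope is extracellular.

Collect healthy, stage-matched larvae on submerged nylon mesh and hold them in filtered seawater for several hours to clear fluorescent food. Relax muscular larvae for 10 minutes in equal parts seawater and 0.37 M magnesium chloride. Fix in 4% PFA in filtered seawater for 30 to 60 minutes at room temperature, then wash three times in PBS. Stain within a few days, avoiding methanol storage initially. If a calcified shell obstructs the view, decalcify after fixation in 50 mM EDTA at pH 8.

If subcellular location matters, also fix a batch for 20 minutes in 4% PFA in cytoskeleton-stabilizing PEM (try 100 mM PIPES, 5 mM EGTA, 2 mM magnesium chloride, pH 6.8), removing most seawater first. In sea urchin embryos, PEM preserves cytonemes, the thin basal projections carrying most Ephrin signal, whereas routine formaldehyde or methanol loses them while the tissue still stains convincingly. This may not hold for your protein or species, so compare both batches with a phalloidin co-stain, imaging just beneath the epithelium.

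Split the larvae into groups of 20 to 30 and compare no detergent, 0.1% saponin throughout, and 0.1% Triton for 15 minutes. Coat tips and tubes with BSA, since larvae stick to plastic. Block for an hour in 5% normal serum with 1% BSA, then try primary at 1:100 and 1:500 overnight at 4°C, or for two days with large larvae. Wash five times for 15 minutes, add cross-adsorbed secondary at 1:500 with DAPI overnight, and wash again. Choose the fluorophore after checking unstained larvae, as yolk often fluoresces green and algae far-red.

Include a secondary-only control and acetylated tubulin as a positive control. Labeled internal neurons demonstrate penetration, whereas external cilia do not. Support specificity with a matching in situ pattern, a second antibody or a knockdown.

Step the larvae into 80% glycerol with antifade and mount with spacers. Take confocal stacks with a glycerol or water immersion objective at 0.5 to 1 µm steps, using sequential channels and identical settings for controls. If only tubulin works, try shorter fixation, cold methanol fixation or, for an extracellular epitope, labeling live larvae in chilled seawater before fixing. If neither antibody penetrates, use cryosections.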